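Between α- and β-tubulin on certain western blots lies a third, unidentified protein. The enzyme TTLL11 attaches glutamate chains to it as well as to tubulin, and one antibody detects them all. Mutants that barely modify tubulin still modify this neighbour, so measuring the whole region flatters them.

Something similar happens when the enzyme SOD1, tagged with the fluorescent protein EGFP, is made in mouse cells. Despite its extra mass, it runs close to the cells' own SOD1 on native activity gels and is credited with host activity. Both measurements assign everything in one place to a single expected occupant.

Exercise

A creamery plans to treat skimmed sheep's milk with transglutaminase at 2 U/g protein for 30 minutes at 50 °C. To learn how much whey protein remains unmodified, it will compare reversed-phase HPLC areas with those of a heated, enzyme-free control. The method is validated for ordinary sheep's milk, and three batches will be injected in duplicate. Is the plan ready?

Solution

Identity here rests on location alone, although the treatment creates species absent during validation. Any that share a location will inflate the amount found there. The whey peak corresponds to the tubulin or tagged SOD1 band, and cross-linked products to the overlooked neighbour. As with TTLL11, a control lacking enzyme activity also lacks the interference. The creamery could thus overestimate survival.

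In cow's milk, whey peaks can grow while monomers decline, probably because cross-linked products co-elute. For sheep's milk this is a suspicion, but undiminished peaks need independent confirmation.

Expand the plan to 0, 1, 2 and 3 U/g, plus unheated milk. Treat areas exceeding the heated control beyond repeatability as interference. Whatever the areas, run non-reducing 4–20% SDS-PAGE with sheep milk protein standards, and claim preservation only if calibrated whey monomer bands also hold steady with adequate precision.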